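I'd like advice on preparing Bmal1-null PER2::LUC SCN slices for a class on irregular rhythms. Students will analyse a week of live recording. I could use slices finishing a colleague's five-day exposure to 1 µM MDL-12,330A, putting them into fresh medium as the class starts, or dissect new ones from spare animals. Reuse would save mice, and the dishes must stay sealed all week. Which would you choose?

Reuse means counting on a coupled network to start up as soon as a lengthy inhibition is lifted. Networks without cellular clocks don't always oblige, even when ordinary tissue does, and the reason hasn't been identified. Your students would probably get mostly arrhythmic traces and conclude that these mutants have no rhythm at all.

For that timetable, dissect new slices. After days in this drug, Bmal1-null explants generally restart only with a second washout, whereas wild types recover with the first. That rests on sparse evidence, but your sealed week allows no second attempt. To save the treated slices for a later class, transfer them into 1.2 mL of warm, drug-free medium with 0.1 mM luciferin, record for three to seven days, and transfer again. Record for another week, and keep those showing repeated peaks.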